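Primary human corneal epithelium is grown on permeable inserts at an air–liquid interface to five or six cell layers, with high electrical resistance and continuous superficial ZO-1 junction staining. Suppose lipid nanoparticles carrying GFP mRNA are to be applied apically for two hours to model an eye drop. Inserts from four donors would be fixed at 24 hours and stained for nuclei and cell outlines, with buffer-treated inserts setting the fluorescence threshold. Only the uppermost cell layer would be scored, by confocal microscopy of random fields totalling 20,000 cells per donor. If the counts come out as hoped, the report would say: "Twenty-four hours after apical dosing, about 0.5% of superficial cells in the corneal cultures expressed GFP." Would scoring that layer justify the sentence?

The measured quantity is the fraction of uppermost cells whose green fluorescence exceeds a threshold at 24 hours. At 0.5%, each donor contributes about 100 positive cells, giving a relative counting error near 10%. Clustering would increase this somewhat, but random fields and four donors are adequate for a figure stated as "about 0.5%".

Some expression could be missed. Deeper cells are not scored, and transfected surface cells may be shed before fixation. Neither undermines the sentence, which concerns only superficial cells present at 24 hours. The tight barrier may limit uptake, but that is part of what is being modelled. Very faint expression will fall below threshold, as is understood for any fluorescence count.

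Signal could also be assigned to the wrong cell. Superficial cells are thin, so a bright cell beneath might show through. However, the high resistance and continuous junctions make delivery beneath the surface less likely than delivery to it, and confocal imaging with cell outlines shows whether the fluorescence fits a superficial cell's boundary.

The remaining question is whether green fluorescence means GFP. Buffer-treated inserts account for fixation background and the autofluorescence of normally shedding cells. They do not account for cells made more autofluorescent by nanoparticle exposure. Such stress is only a possibility, but one affected cell in 200 would supply the entire result, and a culture with so few damaged cells could still appear intact. The two signals can be separated on the same specimens, because GFP has a distinct emission peak near 510 nm, whereas autofluorescence is broad and extends well into longer wavelengths.

Scoring the uppermost layer is therefore the right design for the claim. The count should proceed, with the emission of the positive cells checked during imaging, and if it matches GFP the sentence is justified as written.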